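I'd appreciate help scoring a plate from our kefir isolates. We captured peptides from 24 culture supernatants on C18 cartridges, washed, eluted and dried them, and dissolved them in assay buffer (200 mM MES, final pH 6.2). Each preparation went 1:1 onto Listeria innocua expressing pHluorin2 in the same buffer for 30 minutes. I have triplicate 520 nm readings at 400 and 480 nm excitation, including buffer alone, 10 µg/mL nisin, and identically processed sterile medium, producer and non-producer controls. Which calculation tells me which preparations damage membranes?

The ordinary 400/480 ratio will do. It becomes unreliable when raw, acidic supernatant brings a large load of lactate into the well, which can dim pHluorin2 and erase its peaks even in strong buffer. Your cartridge wash removes the bulk of the lactic acid, and your samples reached the cells already at pH 6.2. There is nothing to neutralize, and you can score the readings you have.

1. Divide the fluorescence excited at 400 nm by that excited at 480 nm to obtain R for each well. When membranes leak, the cytoplasm drops toward the pH of the buffer and R falls.
2. Look over the controls. Buffer alone, processed medium and the non-producer should give similar, high ratios. Nisin should give a clearly lower one, and the producer should move toward it.
3. Average the processed medium wells to get Rmedium and the nisin wells to get Rnisin. Processed medium is the best upper reference because it contains whatever the cartridge carries over from the broth.
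4. Convert each sample well using percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). Report the mean and spread of each triplicate. Values slightly outside 0–100% can arise from ordinary measurement noise.
5. Call a preparation a hit at 50% intact or less. With nisin, an intermediate score reflects a mixture of intact and fully permeabilized cells, although your peptides need not behave in the same way.
6. Grow the hits again, prepare them identically and repeat the measurement to confirm that the activity is reproducible.

State the concentration factor alongside your results, since a negative holds only for this sensor, dose, preparation and set of growth conditions. If you also want inhibitors that leave membranes whole, add an equal volume of rich broth after reading your next plate. Then compare the four-hour rise in absorbance at 600 nm with untreated and antibiotic controls.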